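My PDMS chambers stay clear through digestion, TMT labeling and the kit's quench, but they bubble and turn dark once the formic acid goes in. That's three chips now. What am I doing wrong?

Most likely it is the kit's quench, normally hydroxylamine. It is fine in tubes, but following it with formic acid inside PDMS can produce bubbles and darken the channels. It may decompose and damage the polymer, though the mechanism is uncertain.

I would try these fixes in order:

- Quench with Tris, whose amine consumes leftover TMT. Add 200 mM Tris at pH 8 to about 50 mM final and shake for an hour, since mixing on a chip is slow. Then acidify as usual. You can normally keep your TEAB buffer, even with 5% formic acid.
- Acidify off the chip. Collect the quenched sample into a low-binding tube, rinse the chambers into it, and add formic acid there to pH 2 to 3. Any gas then escapes harmlessly.
- If bubbles persist with Tris, suspect CO2 from the bicarbonate in TEAB. Check that the kit's stock, often 1 M, was diluted, including any used to prepare the quench. Then try 50 to 100 mM HEPES or EPPS at pH 8.5 throughout, with C18 cleanup afterward.
- If you must keep TEAB in that case, reduce it to 20 to 50 mM and add about 1% formic acid slowly. Hold the chamber under modest pressure with the outlet closed so that gas escapes through the PDMS. Recheck labeling efficiency and final pH.

Before using more sample, run blanks with buffer, quench and acid on a fresh chip, one with hydroxylamine and one with Tris. If only the Tris chambers stay clear, that settles it. To check the quench, add unlabeled peptide after the Tris incubation, and increase time or concentration if it acquires tags.

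If darkening persists without hydroxylamine or bicarbonate, look at higher magnification. Smooth outlines with dark rims suggest air arriving from the acid line, so prime it right up to the valve. Grainy material that does not shrink under pressure is precipitate, likely if your lysis used deoxycholate or RapiGest. In that case, switch to about 0.1% DDM, or acidify in a tube and spin it out.

If the three chips still hold sample, try flushing them into tubes. The peptides may be usable, although uneven recovery may compromise the ratios.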